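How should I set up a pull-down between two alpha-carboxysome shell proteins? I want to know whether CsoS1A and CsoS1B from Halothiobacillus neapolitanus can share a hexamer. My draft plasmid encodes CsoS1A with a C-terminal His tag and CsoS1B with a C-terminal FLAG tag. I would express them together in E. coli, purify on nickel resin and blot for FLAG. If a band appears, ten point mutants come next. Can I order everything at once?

**Best answer:** Hold the mutants until you have screened tag positions. A tag's location can affect proteolysis and partner signal, so your draft could make good mixing look marginal. Synechocystis CcmK4, for instance, appears to be clipped when tagged at its C-terminus, and pairs best as an N-terminal His bait with C-terminally FLAG-tagged CcmK3. That evidence is qualitative and may not transfer to CsoS1, so test your own pair.

1. Express each protein alone, tagged at either end, and look for insolubility and extra bands. Keep insoluble versions, since a partner may rescue them.
2. Co-express all four bait/partner arrangements in parallel: N/N, N/C, C/N and C/C. Start with a separate T7 promoter and terminator per gene, 37°C and 0.2 mM IPTG for three to four hours.
3. Include His-tagged CsoS1A with FLAG-tagged CsoS1A to show what efficient mixing looks like.
4. Check bait recovery on a stained gel before reading the blot.

Build your mutants in whichever arrangement gives abundant, intact bait and the strongest FLAG band.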